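T cells that remember a viral protein absent from the vaccine may be the only sign that a vaccinated monkey was ever infected. Months after challenge, PCR can be negative, probably because the virus has been suppressed or cleared, and the animal is wrongly scored as completely protected.

Seedlings on rapamycin offer a milder example. Their roots slow down but can recover within two days, possibly as the drug comes out of solution. Measured after a week, a sensitive line looks fairly tolerant. Both endpoints make a passing event seem small or absent.

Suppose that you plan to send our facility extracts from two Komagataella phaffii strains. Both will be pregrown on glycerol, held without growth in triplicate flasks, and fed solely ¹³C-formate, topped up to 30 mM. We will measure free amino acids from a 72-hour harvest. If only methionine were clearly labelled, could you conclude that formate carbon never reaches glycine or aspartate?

"Never" covers three days, but you would have observed only their final moment, and continual replacement can erase what came before. Glycine and aspartate could have returned towards baseline like the roots' growth rate, leaving methionine, like the T cells, as the surviving trace. The probable reason is that cells living on formate starve, stop assimilating, and replenish their pools from unlabelled biomass. You would risk ruling out routes that had carried label.

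In this system, expect serine and methionine to be labelled by 2 hours, and glycine and aspartate by 24. By 72 hours, enrichment outside methionine falls even with refeeding, by an amount you would need to measure. Please send a harvest from about 24 hours, with matching unlabelled controls. Check formate consumption every 5 to 12 hours, and collect earlier if it slows abruptly. Quench in 60% methanol at about −27 °C, filter quickly, and extract in hot 75% ethanol.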